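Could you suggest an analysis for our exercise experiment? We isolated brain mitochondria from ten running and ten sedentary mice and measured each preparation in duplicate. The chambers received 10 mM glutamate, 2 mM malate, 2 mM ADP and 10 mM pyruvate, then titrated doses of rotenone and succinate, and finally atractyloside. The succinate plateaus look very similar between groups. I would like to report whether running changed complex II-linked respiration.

Similar succinate rates can mislead when a run starts with α-ketoglutarate, which probably promotes oxaloacetate inhibition of complex II even under rotenone. Your runs started with glutamate, which clears oxaloacetate, so the ordinary comparison is appropriate.

Normalise the plateaus to mitochondrial protein and average the duplicates to give one value per mouse. Compare the groups with Welch's t-test, and report the difference with its confidence interval. Present the atractyloside rates and respiratory control ratios alongside it. If the interval excludes a biologically meaningful change, conclude that complex II-linked respiration was similar.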